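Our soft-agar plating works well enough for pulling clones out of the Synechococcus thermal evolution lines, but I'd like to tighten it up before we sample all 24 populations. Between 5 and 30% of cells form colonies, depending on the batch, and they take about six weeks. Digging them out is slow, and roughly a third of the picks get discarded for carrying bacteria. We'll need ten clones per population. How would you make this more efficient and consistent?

I'd pilot filter plating, which eliminates digging but doesn't suit every strain, alongside your current method on the ancestor and two contrasting lines. Embed helper bacteria such as Alteromonas in soft agar at 100,000 cells/mL, overlay a 0.2 µm polyethersulfone filter, and immediately spot 10 µL drops averaging one Synechococcus cell. Dry them completely in a laminar flow hood. The helpers support growth through the filter, while contaminants can't swim to colonies. Colony counts matching the input support clonality. Switch only if recovery at least matches your plating, because poor recovery can bias which genotypes you sample.

Dilution to extinction in 96-well plates is a fallback, though recovery is often low. Try 0.5, 2 and 5 cells per 200 µL well, then use a dilution where under 20% of wells grow, so about 90% of positives are clonal. Single-cell sorting also excludes most bacteria.

If you stay with pour plates, use one lot of low-melting-point agarose at about 0.3%, cooled to a fixed temperature near 30 °C before adding exponentially growing cells. Add fresh 1 mM sodium sulfite or about 50 U/mL catalase, since peroxide is a likely source of variation. Aim for 20 to 50 colonies in a thin layer, and lift plugs with wide-bore tips straight into multiwell plates.

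Whichever you choose, keep plates humid, start at 10 to 20 µmol photons per square metre per second, and use one temperature that all lines tolerate. Still budget six weeks, and pick randomly, since taking the earliest colonies favours fast growers.

Take 20 candidates per population, which should leave about 13 clean ones, and screen by SYBR staining before scaling up. Work in blocks balanced across thermal treatments, and freeze each population first so you can resample.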